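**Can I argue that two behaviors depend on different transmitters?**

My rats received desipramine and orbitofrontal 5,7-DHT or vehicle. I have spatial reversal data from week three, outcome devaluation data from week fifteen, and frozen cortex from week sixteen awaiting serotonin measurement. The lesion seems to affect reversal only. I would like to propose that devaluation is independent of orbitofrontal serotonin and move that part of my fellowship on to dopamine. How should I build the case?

**Best answer**

The twelve weeks between your two tasks matter most here. A cortical infusion leaves raphe cell bodies largely intact, and serotonin comes back, probably as axons regrow. In orbitofrontal cortex, plan on losing about four fifths at three weeks and having roughly normal levels after three months. Medial prefrontal depletion lasts better, but you cannot borrow that expectation. Your rats may have done devaluation with their serotonin restored, so the null result cannot yet justify switching transmitters.

I would proceed in this order.

1. Assay the frozen cortex to describe recovery, expecting about 100% of sham. Normal values would neither undermine the reversal effect nor warrant dropping rats. Adding more late brains will not uncover a deficit that has gone.

2. Repeat devaluation in new animals, arranging training so that the decisive test falls around week three.

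3. Operate on a parallel tissue cohort, with identical infusions and its own shams, and collect it as that test begins. Add a collection at the end if your argument needs depletion to persist. This validates the surgery, though it cannot certify each behavioral rat.

4. Power the chemistry on that cohort. Allow about 16 × (SD/difference)² + 1 rats per group for 80% power at two-sided alpha 0.05. With an illustrative SD of 30 percentage points, an 80-point deficit takes four per group, while chasing a 10-point remnant takes about 145. Insert your own SD, allow for losses, and size the behavioral groups separately.

5. Test raw serotonin, noradrenaline and dopamine concentrations against shams, in both the target and nearby cortex. Avoid normalizing to medial prefrontal serotonin, which can rise after orbitofrontal lesions.

The recovery timetable rests on little evidence, and a modest lasting deficit remains possible, so pilot it for your dose and strain. If devaluation survives verified depletion in an adequately powered test, you will have a much stronger proposal.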